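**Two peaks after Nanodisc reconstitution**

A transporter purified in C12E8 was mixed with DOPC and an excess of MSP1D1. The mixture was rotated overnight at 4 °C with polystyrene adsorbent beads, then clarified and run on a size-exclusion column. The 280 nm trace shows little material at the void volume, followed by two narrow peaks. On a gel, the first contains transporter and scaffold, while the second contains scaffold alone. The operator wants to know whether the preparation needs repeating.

**Likely cause.** This is the normal pattern when scaffold is in excess. Loaded discs elute first, and the smaller empty discs follow.

**What to rule out.** Cold assembly causes trouble when methyl-β-cyclodextrin is used to capture the detergent. Capture is fast, and lipid exchange probably cannot keep up in the cold, even with a fluid lipid such as DOPC. The result is low, broad, early peaks, and the remedy is to assemble for 10–15 minutes at 30 °C. Here, however, beads removed the detergent gradually overnight. That is an established way to make DOPC discs at 4 °C, and the narrow peaks give no reason to change it.

**Action.** Keep the preparation and the protocol. Pool the fractions of the first peak that contain both transporter and scaffold, leaving out the trailing edge where empty discs overlap. Keep the pool cold in detergent-free buffer and carry out your usual activity assay. If the next experiment cannot tolerate any empty discs, remove them by affinity capture using a tag found only on the transporter.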